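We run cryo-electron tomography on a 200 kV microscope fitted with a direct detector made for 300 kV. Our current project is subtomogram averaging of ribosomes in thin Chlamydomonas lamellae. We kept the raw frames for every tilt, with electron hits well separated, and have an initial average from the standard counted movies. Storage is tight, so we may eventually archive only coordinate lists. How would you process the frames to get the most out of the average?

Recount the frames, spreading each large event's single count evenly over its pixels and using centroids only for small events. Below the sensor's design voltage, more electrons leave weak tails, probably by backscattering. These pull the centroid away from the entry point, whereas the brightest pixel tends to stay close. This happens in the camera, so tilt series are affected too.

1. Threshold the gain-corrected frames and join connected pixels into events.
2. Build half-maps for each event size, using equal event counts and the same subtomograms and alignments. Set the cutoff where the Fourier shell correlation (FSC) drops sharply. Start by calling five or more pixels large.
3. Put small events at their sub-pixel centroids.
4. Give each pixel of a large, N-pixel event 1/N. This is the step that matters most, and it quiets high-frequency noise enough that extra weighting adds little. You can tune it with I^p/ΣI^p, where I is pixel intensity, but p = 0 is the sensible default.
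5. If you can archive only points, store and flag the brightest pixel of each large event. Before adding their image to the small-event image, multiply its Fourier transform by w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC), measured at equal counts.
6. With all events included and alignments fixed, plot the ratio of the new SNR to the centroid-only SNR against frequency. Knife-edge measurements can be too unstable for this check.
7. Repeat the processing from motion correction onward, because cleaner images can improve alignment as well.

Expect a modest gain at 200 kV, where only around a tenth of events may be large. The benefit is greater at 120 kV. Experience is limited to one detector model, so confirm the cutoff and the order of the rules on your camera before deleting any raw frames.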